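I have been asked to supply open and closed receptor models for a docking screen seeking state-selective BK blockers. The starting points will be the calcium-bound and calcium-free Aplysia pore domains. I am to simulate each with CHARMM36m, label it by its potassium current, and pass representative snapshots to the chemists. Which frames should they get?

The natural first move is to restrain both backbones so that the pockets stay true to experiment. That would give me two conducting pores, and I might tell the chemists that we have no closed receptor. But the calcium-free pore conducts that well only while held. When freed, its inner helices edge together, the cavity largely dries, and current drops to roughly a tenth. The open pore keeps conducting. Both my labels and my pocket shapes hang on this choice.

I will therefore give each structure 50 ns restrained, then 200 ns free at zero voltage, then ten free replicas of at least 0.5 µs at 300 mV and 1 M potassium. Dummy atoms that weakly repel only lipid tail carbons will guard the cavity throughout. I will compare current and cavity water between the two.

The chemists should know that the compact pocket has not been shown to be the real closed state. I will send frames from the released runs, labelled by their current relative to the open control.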